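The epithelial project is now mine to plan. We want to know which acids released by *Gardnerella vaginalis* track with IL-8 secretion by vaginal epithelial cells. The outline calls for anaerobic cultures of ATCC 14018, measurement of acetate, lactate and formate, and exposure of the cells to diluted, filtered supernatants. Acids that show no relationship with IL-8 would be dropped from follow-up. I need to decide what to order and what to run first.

The bacterial strain comes before anything involving the cells. ATCC 14018 puts no detectable formate into anaerobic broth. Following the outline, I would drop formate without ever having tested it, and might write that *G. vaginalis* does not make it. UPII 315-A does make it, as do isolates of several other *Gardnerella* species. Adding pyruvate is no way around this, because it does not get the type strain to secrete formate.

First, I will obtain UPII 315-A and grow it next to any other stock we want to use. That means triplicates in the broth intended for the exposures, kept anaerobic at 37°C for 48 h, with uninoculated tubes alongside.

Second, I will record OD600 and measure all three acids in the supernatants, less the uninoculated values. Whether the type strain's oddity extends to other acids is an open question, so I want numbers for each stock.

Third, I will accept the comparison only if the cultures grew well and UPII 315-A produced formate. Any other stock that produces it is then eligible. If one does not, my first move is to substitute UPII 315-A.

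Fourth, I will filter the supernatants and apply them at equal dilution and matched pH, with a broth-only control, measuring cell viability as well as IL-8. Strains can differ in many secreted substances, so a difference between supernatants would not by itself implicate formate. I will also add formate alone to control broth at the measured concentration.

If someone suggests skipping formate because lavage samples rarely show it, I should remember that it usually lies below the enzymatic assay's limit there, which leaves room for production in the vagina.

I am ordering UPII 315-A as our main supernatant source, and I will seed the epithelial cells once its acid measurements are in hand.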